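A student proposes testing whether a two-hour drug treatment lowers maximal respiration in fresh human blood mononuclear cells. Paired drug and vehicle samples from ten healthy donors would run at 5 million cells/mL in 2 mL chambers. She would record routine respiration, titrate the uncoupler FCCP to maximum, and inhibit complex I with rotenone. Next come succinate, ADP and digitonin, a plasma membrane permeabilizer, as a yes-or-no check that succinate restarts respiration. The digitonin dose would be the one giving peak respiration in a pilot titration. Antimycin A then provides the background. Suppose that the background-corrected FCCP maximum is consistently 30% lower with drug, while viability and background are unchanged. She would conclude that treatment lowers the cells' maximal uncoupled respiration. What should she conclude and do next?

Each donor's cells are split between drug and vehicle, so both samples begin with the same mixture of lymphocytes, monocytes and any accompanying platelets. Differences between donors or isolations therefore cannot readily produce a consistent paired decrease. Two hours leaves little time for population turnover, and unchanged viability argues against the drug simply killing 30% of the cells.

Ten million cells then enter each chamber, an ordinary loading for these modestly respiring cells that should give a measurable signal without rapidly exhausting oxygen. They are still intact when FCCP arrives. A fixed dose could mislead if the drug changed the amount needed for uncoupling, but titrating each sample to its own maximum addresses that. No oligomycin precedes the titration, so its known tendency to depress the measured maximum does not apply.

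Rotenone, succinate, ADP and digitonin follow. Digitonin looks like the weakest step, because a dose chosen for peak respiration need not permeabilize every cell or leave every outer mitochondrial membrane intact, and treatment could change detergent sensitivity. That would matter if succinate-supported rates were being compared quantitatively. Here they only show whether respiration restarts, and the FCCP maximum has already been recorded before any detergent touches the cells.

The remaining route by which those later additions could affect the result is the antimycin background, which is measured after permeabilization and subtracted from the earlier rate. It may differ slightly from the background of intact cells. However, it is normally small beside the uncoupled maximum and is unchanged between groups, so subtracting it cannot create the difference.

Reduced fuel supply and direct inhibition of the respiratory chain could both lower the maximum in intact cells. Her claim does not choose between them, so either would be an explanation of the finding and would leave it standing. She can conclude with good confidence that two hours of treatment lowers maximal uncoupled respiration by about 30% under these conditions. She should run the protocol as proposed and report the paired effect with its confidence interval.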